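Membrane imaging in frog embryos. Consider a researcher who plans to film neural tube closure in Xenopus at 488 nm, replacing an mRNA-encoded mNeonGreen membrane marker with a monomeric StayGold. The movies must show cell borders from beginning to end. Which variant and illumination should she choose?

Slower bleaching does not justify dimming the laser. In day-old zebrafish membranes, mStayGold roughly matches mNeonGreen, StayGold-E138D gives about half the signal, and mBaoJin also falls short, although all three fade more slowly. Start with mStayGold at unchanged power.

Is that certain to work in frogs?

No, the ranking could differ there. Co-inject matched green constructs separately with membrane-targeted mScarlet3, image identically, and compare background-subtracted green-to-red ratios per embryo. If mStayGold matches mNeonGreen, keep the power. If it is lower, raise the power until the signals match, checking bleaching and embryo health.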